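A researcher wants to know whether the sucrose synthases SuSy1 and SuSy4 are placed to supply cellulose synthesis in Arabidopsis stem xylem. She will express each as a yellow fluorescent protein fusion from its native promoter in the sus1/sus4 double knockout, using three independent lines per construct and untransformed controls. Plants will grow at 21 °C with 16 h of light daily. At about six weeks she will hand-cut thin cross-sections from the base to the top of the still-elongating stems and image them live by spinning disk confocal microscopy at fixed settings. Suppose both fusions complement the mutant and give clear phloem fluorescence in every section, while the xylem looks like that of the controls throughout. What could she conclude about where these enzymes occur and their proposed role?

The first thing to consider is whether you could have missed the period of wall deposition. Mature vessels are dead, so their darkness says nothing about the enzymes they once contained. However, an elongating stem contains a developmental series, with protoxylem forming near the top and metaxylem and fibres thickening their walls lower down. For timing to explain your result, every level in every line would have to lack actively depositing cells. Sampling from base to tip makes that very unlikely.

Hand cutting could also open long xylem cells and release a soluble enzyme. Some cells will be lost this way, but it would have to happen to virtually all the developing xylem while sparing the phloem in every section. Focusing below the cut face on cells with intact cytoplasm, or viewing a longitudinal slice, would cover this.

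Finally, wall autofluorescence could conceal a little YFP. That limits a claim of absolute absence, but an enzyme supplying a major carbon flux into secondary walls should be reasonably abundant. Clear phloem signal in the same sections shows that the fusions are detectable, while complementation and agreement among independent lines argue against a tag or insertion artefact.

You can conclude that, in these stems under these conditions, SuSy1 and SuSy4 occur in the phloem and are undetectable in xylem, including the stages that make secondary walls. They are therefore not placed to feed UDP-glucose directly to xylem cellulose synthase, and a role in phloem sucrose metabolism is more likely. This leaves open indirect effects through carbon transport, and it does not establish whether other sucrose synthases or the invertase pathway supply the xylem.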